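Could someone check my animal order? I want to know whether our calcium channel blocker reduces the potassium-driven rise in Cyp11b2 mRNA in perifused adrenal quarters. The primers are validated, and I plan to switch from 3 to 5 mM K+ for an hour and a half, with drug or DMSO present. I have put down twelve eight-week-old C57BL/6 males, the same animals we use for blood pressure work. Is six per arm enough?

Under those conditions, Cyp11b2 rises about twofold in tissue from female mice and stays near baseline in tissue from males. Change the order to females, because extra animals won't help if your blocker has nothing to block. Six per arm is a reasonable start. Give them potassium-deficient chow (under 0.02%) the night before, which is part of the established procedure but has not been shown to be essential. The sex difference rests on limited data, so first confirm that DMSO alone gives you about one cycle of induction, adding a separate male group if you want to test it.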